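A fly geneticist naturally assumes that the stock a mutant came from is healthy. Yet inbred mothers can lay eggs that hatch poorly. Compare mutant mothers only with them, and real harm to embryos disappears behind an unrelated failure.

A yeast biochemist likewise trusts a standard plasmid. But one carries a stray transfer RNA gene that reportedly hinders insertion of a cross-linking amino acid, so protein contacts can be missed. In both cases, the starting material helps write the result.

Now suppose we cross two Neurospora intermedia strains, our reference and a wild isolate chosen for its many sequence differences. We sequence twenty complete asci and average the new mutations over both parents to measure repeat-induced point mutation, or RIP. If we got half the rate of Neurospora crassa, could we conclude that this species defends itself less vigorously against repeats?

Notice that our isolate, like those flies and that plasmid, was chosen for one property and trusted for another. Any machinery it lacks would lower our average, and we would blame the species.

Here that is only a suspicion, but it happens in N. crassa. The Mauriceville isolate is largely RIP-deficient, probably through its mutant rid gene. Expect about 5 mutations per sexual cycle instead of about 135, even with a proficient mate.

So assign each mutation to a parent by flanking polymorphisms, and look in each genome for clustered C-to-T or G-to-A changes in repeats. Report a deficient genome separately, and compare species using proficient genomes from several crosses.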